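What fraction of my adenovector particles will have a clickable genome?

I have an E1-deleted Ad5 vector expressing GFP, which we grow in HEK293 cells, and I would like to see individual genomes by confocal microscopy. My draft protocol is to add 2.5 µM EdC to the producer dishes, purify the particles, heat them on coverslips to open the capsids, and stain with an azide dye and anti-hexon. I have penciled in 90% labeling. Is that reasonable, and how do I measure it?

You would probably get close to zero. Your vector will grow, but EdC labeling of its DNA stays near background in HEK293 cells, so heating should expose essentially unlabeled genomes.

Switch to 5-vinyl-2′-deoxyuridine (VdU) with acridine orange–6-methyl-tetrazine (AO-6MT). Don't substitute a generic tetrazine, because detection relies on the speed gained by intercalation.

1. Pilot it on infected HEK293 coverslips, titrating VdU up to 50 µM. You want signal on viral DNA-binding protein compartments, above a control without VdU. GFP overlaps with acridine orange, so measure its contribution or use another reporter. Check infectious yield against unlabeled cultures as well.
2. For particles, add 50 µM VdU, if the pilot supports it, at 4 hours after infection and leave it in until you harvest.
3. Bind purified particles to polylysine glass. Give them 15 minutes in 3% paraformaldehyde and 10 minutes in 25 mM ammonium chloride, and skip the heat opening.
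4. Stain hexon in far-red, followed by fresh 50 µM AO-6MT in PBS for 4 hours at 37°C.

Your labeled fraction is the number of click-positive hexon spots over the total number of hexon spots. Define positive using unlabeled particles stained the same way.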